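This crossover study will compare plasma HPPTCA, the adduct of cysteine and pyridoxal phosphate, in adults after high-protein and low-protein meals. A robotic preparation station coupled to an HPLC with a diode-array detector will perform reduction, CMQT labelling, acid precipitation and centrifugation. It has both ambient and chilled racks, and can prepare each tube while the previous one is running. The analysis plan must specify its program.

Automated assays usually prepare each tube just before injection, but here that would sacrifice much of the HPPTCA signal, however uniform the timing. In acidified, CMQT-labelled human plasma, this peak needs about five hours at room temperature to reach full size. Cysteine is almost unchanged over that period and cannot indicate completion.

The station will therefore prepare samples and calibrators ahead of the run. After reduction, it will add CMQT at pH 7.4, wait five minutes and dispense perchloric acid. Each tube will then rest in the ambient rack for five hours before centrifugation and analysis at 355 nm. Finished extracts remain stable for at least 48 hours and can queue uncooled.

The timing is not established for chilled tubes or for supernatant separated early. If either would simplify automation, we will split one HPPTCA-spiked plasma sample between that variant and the program above. Any variant whose peak falls short by more than normal assay variation will be rejected in favour of the ambient hold before spinning.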